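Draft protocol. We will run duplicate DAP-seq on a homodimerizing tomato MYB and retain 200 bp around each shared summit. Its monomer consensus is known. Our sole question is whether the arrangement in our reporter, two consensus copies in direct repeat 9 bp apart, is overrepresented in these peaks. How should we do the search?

Comments. The natural choice is a fixed search string, and such tools overlook targets that depart from their template. Influenza typing primers validated on bird viruses often miss pig lineages, probably through poor matching. With MYBs, the corresponding danger is that one half of a tightly spaced site prefers different bases and escapes the count.

Your protein may well have such sites. However, you are asking about consensus copies 9 bp apart, which string matching finds completely, and you aren't ranking them against other arrangements. Ordinary counting will answer you.

1. Count the specified repeat on both strands.
2. Count it in backgrounds that preserve monomer abundance.
3. Report the ratio and its uncertainty.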